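Zebrafish larvae can receive fresh flavopiridol, a kinase inhibitor, every morning and still regain the phosphorylation it initially blocked. Feedback possibly supplies more kinase. Genes that fell at first can later rise, so a late sample points the wrong way.

Psychologists meet something similar when they play an emotional clip before each block of a choice task. Participants keep reporting the intended mood, but its influence on their choices dwindles, for reasons unknown. Both treatments are faithfully maintained while the effect of interest slips away.

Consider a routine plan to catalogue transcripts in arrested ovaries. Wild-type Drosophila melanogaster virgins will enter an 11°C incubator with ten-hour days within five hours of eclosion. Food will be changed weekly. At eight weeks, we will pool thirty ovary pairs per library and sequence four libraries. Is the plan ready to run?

The samples will be labelled by the treatment given, long after it began. Wherever a living system has time to adjust, that label may outlast the state it describes. Here cold stands in for the drug or the clips, and ovarian arrest for the waning effect. Pooling active ovaries with arrested ones would put egg-making transcripts into a catalogue of dormancy.

The match is imperfect, because the fish and the volunteers are best measured early, whereas these flies are not. Roughly half contain yolk at one to two weeks, probably deposited before arrest takes hold. Yolk is rarest near three weeks and returns in about half by six to nine, despite continued cold.

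The plan therefore needs a pilot. Score four independent groups of ten at transfer and at weeks 1, 2, 3, 4, 6 and 9 for any chamber at stage 8 or later. Then make the libraries at your own strain's minimum, provisionally week three.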